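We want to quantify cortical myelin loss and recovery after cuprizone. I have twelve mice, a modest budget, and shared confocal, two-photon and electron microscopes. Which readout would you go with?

I would use confocal imaging of MBP immunostaining, measured as myelinated area fraction in layers 1 to 3 of somatosensory cortex. It is cheap and reliable, and fibers there are sparse enough to resolve.

1. Allocate four mice each to six weeks of 0.2% cuprizone, the same treatment plus six weeks of recovery, and normal chow. Ideally, use C57BL/6 mice of one sex, starting at eight to ten weeks, and collect controls with the recovery group. Expect to detect only large differences.
2. Perfuse with 4% PFA, cut 30 to 40 µm sections, and stain all groups together. Add ASPA to count mature oligodendrocytes, and check the corpus callosum to confirm that the diet worked.
3. Image three fields in each of three or four matched sections with fixed settings. Match cortical depth carefully, since myelin density changes steeply with it.
4. Analyze blind, treating each mouse as one replicate.

Longitudinal two-photon imaging is better if you already have reporter mice, such as Mobp-EGFP, and reliable cranial windows. Each mouse then provides its own baseline, so I would image eight treated mice and four controls weekly. Electron microscopy is best when you need sheath thickness, but it samples sparse cortical myelin inefficiently. To keep that option, postfix a small piece from each brain in glutaraldehyde at collection.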